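Mass spectrometry can inventory the proteins in basement membranes, the sheets underlying many tissues. One way of dissolving them uses collagenase, whose products ordinary searches miss, so a strong collagen IV signal might seem suspect. It is actually expected, probably because the protein's ends resist digestion and give conspicuous peptides.

In general, a treatment can ruin an object yet leave the feature by which we detect it.

Try this exercise.

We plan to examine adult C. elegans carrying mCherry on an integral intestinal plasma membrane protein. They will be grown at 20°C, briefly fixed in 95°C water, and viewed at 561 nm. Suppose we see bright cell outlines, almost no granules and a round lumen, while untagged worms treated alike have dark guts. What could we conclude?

To solve it, match the heat to the collagenase and the anchored mCherry to the resistant ends. Someone certain that scalding destroys fluorescent proteins would dismiss the outlines and throw away a real localisation. The dark untagged worms show that the outlines depend on the tag.

The remainder must be known rather than derived. Brief 95°C fixation nearly eliminates gut autofluorescence at 488 and 561 nm, by an unknown mechanism, and membrane-anchored reporters generally keep their brightness and position. The outlines therefore probably show the protein's true location. Missing granule fluorescence is no phenotype, and neither is the round lumen, since heat turns the normal ribbon into a tube. Nor would the result vouch for soluble, peripheral membrane, nuclear interior or mitochondrial reporters, which preserve poorly.

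To confirm the localisation, image fixed worms and live siblings in 3 mM levamisole on the same day, at identical settings, comparing both pattern and brightness in granule-free regions.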